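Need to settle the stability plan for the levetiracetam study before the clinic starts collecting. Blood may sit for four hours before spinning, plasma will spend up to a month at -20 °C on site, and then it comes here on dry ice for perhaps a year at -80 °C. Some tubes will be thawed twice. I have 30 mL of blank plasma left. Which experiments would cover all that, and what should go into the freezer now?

Freeze low and high QCs now, since the year can't be hurried. Spike 8 mL per level and make 100 µL aliquots in the study's tube type, keeping 14 mL blank for fresh calibrators.

Test triplicates at baseline, after five weeks at -20 °C, and after 3, 6, 12 and 15 months at -80 °C. Also put a set through the whole journey: five weeks at -20 °C, three days on dry ice, then 12 and 15 months at -80 °C.

Add three freeze-thaw cycles, 24 hours on the bench, and extract and stock stability. Plasma means should be within 15% of nominal.

Before collection starts, compare freshly spiked whole blood at zero, four and six hours, using a fresh draw. Blood esterases can hydrolyze levetiracetam, so test both ambient and chilled.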